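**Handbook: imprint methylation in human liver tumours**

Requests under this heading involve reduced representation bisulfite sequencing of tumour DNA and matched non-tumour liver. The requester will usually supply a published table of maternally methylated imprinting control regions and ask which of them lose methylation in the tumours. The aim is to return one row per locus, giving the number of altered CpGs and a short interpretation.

Look between and beside the supplied intervals before filling in any row. In mouse embryonic stem cells lacking maternal DNMT3L, scoring this kind of data strictly within catalogued intervals misses about half to nearly all hits at some imprinted loci. It is unsettled whether human tissues and their catalogues behave likewise, so treat the supplied edges as neither confirmed nor faulty.

1. **Use at least three matched pairs.** Biological replicates separate a consistent change from one person's variation, and the non-tumour tissue shows where methylation normally sits near 50%, as expected for one methylated allele.

2. **Test single CpGs genome-wide before annotating.** Start by requiring at least 20 reads in each sample, a difference of 25 percentage points or more and q ≤ 0.01. Filtering by the table first would remove the sites needed to judge its boundaries.

3. **Count covered CpGs in the intervals, gaps and flanks separately.** Coverage is patchy, so an almost empty interval can have a well-read stretch next to it. A low count inside does not establish that the locus lacks data.

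4. **Plot tumour and non-tumour methylation by position.** This is the deciding step. Imprint loss appears as a fall from about 50% to very low methylation. Tumours also lose methylation at ordinary, heavily methylated sites, so being a nearby hit is not enough.

5. **Merge or extend intervals over adjoining hits with the imprint pattern.** This credits the signal to its locus. Leave an edge alone where its covered neighbours lack the pattern, since the data give no reason to move it.

6. **Enter "unassessable" where nothing is covered.** An absence of reads says nothing about the imprint.

7. **Score the final intervals.** So that the requester can reproduce each row, return the covered CpG count, hit count and tissue means together with the supplied coordinates and every change made to them.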